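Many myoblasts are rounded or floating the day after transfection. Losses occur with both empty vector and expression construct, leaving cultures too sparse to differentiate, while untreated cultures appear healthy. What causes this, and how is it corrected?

The likeliest cause is toxicity from the reagent-DNA complexes. Losses with empty vector argue against the insert being responsible. In order of likelihood, check the following:

- The dose or exposure is excessive. Halve both DNA and reagent, and replace the medium after 4 to 6 hours.
- The cells are too sparse, so each receives more complex. Transfect at 70 to 80% confluence, a day after plating.
- The medium adds stress. Form complexes without serum, but keep the cells in serum-containing, antibiotic-free medium if the reagent permits.
- The DNA contains endotoxin, particularly if both plasmids are minipreps. Use endotoxin-free preparations.

One 24-well plate should distinguish these. Test 0.25 and 0.5 µg of GFP plasmid per well at 2 and 3 µL of reagent per µg, alongside reagent-only, DNA-only and medium-change-only wells. Death with reagent alone implicates the reagent, with DNA alone the preparation, and with the medium change the medium or handling. Death only with complexes points to dose.

Choose the condition leaving the most attached, GFP-positive cells, and let them reach about 90% confluence before differentiating. Collagen or gelatin coating helps retain them. If every effective dose is toxic, change reagent or use lentivirus, especially for primary myoblasts.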